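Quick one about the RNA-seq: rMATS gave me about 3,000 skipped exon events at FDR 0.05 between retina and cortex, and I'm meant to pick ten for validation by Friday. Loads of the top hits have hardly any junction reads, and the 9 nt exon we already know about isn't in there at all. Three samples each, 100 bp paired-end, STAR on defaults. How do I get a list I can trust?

Filter on coverage and effect size, since rMATS gives tiny p-values to poorly supported events.

1. In the JC output, require at least 20 inclusion plus skipping reads in every sample, FDR below 0.05 and an absolute IncLevelDifference of at least 0.2.
2. Rank by effect size, keeping events whose replicates agree.
3. Inspect the top 25 as IGV sashimi plots and choose ten, plus spares, with clean flanking exons for primers.

The 9 nt exon is probably missing from your GTF, and STAR struggles to find microexons unaided. Check, add it if absent, then rerun two-pass STAR and rMATS with that annotation. VAST-TOOLS is better for microexons generally, but needn't delay Friday's list. Use the known exon as your positive control, resolving a roughly 100 bp product on polyacrylamide.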